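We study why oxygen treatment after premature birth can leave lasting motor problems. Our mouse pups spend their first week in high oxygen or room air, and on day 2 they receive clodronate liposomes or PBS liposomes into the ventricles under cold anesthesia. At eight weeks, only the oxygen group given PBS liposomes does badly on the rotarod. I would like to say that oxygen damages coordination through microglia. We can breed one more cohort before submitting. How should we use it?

Microglia swallow liposomes even when they contain only buffer, so your impaired mice had oxygen plus a possible second insult. Clodronate would remove the response to both, and could be preventing damage that the injection helped produce. Repeating the same four groups cannot reveal this.

Use the cohort to put uninjected, saline, PBS liposome and clodronate pups in each atmosphere. For every treatment and sex, take mean rotarod latency after oxygen minus that after air. Compare these differences through interaction contrasts with confidence intervals, allowing for litter.

Your claim gains support if oxygen impairs all three controls similarly and clodronate reduces the loss. Impairment restricted to PBS liposomes suggests that the particles contribute. If saline mice share it while uninjected mice are spared, suspect the cooling or injection.

The hint that empty liposomes alter newborn microglia comes from limited rat evidence, so check your mice. Compare the percentage of unbranched microglia a day after saline or PBS liposomes, accepting a change in either direction. Also track repopulation and clodronate's effect in room air. Meanwhile, limit your claim to liposome-injected mice.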